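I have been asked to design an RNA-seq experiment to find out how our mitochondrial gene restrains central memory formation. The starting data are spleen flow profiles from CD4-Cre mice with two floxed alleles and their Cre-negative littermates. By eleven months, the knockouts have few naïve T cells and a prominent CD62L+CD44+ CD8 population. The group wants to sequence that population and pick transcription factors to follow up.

What catches my eye is that this population grows while the naïve pool empties. CD4-Cre misses fewer than 1% of thymocytes, but if mutants dwindle, those undeleted cells can expand, turn CD44-high, and fill a whole subset. I could end up sequencing cells that still have the gene.

Before ordering libraries, I will sort naïve, CD62L−CD44+, and CD62L+CD44+ cells and run genomic PCR for the floxed and deleted alleles. I need both CD4 and CD8 cells, from young and old mice, because even normal CD44-high frequencies can hide replacement. Good thymic deletion would settle nothing.

Where both bands appear, I will measure the retained allele fraction by qPCR as r = 2^(−ΔΔCt), normalizing the floxed exon to an unaffected locus and to Cre-negative floxed cells. Between r and min(2r, 1) of the cells then carry an intact copy.

If the population retains the gene, it tells me that mutants fail to persist or compete, and its transcriptome cannot explain mutant memory formation. I would instead sequence young naïve cells with confirmed deletion. If it is fully deleted, sequencing can proceed, with altered differentiation and homeostatic expansion both still possible.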